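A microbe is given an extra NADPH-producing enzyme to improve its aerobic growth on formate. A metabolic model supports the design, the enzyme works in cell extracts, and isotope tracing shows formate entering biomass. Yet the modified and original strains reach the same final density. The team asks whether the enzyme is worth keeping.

Question 1. These cells are respiring on formate, which inhibits complex IV. Why does that complicate the verdict?

Answer. Impaired respiration generates reactive oxygen species (ROS), and extra NADPH may add more. The damage could erase a real benefit without appearing in any of the team's assays.

Question 2. Which experiment would expose that benefit?

Answer. Culture at least three independent clones of each strain with 10 mg/L butylated hydroxytoluene or matched solvent. Calculate I as the modified-to-original biomass ratio with antioxidant divided by that ratio without it. Look for I above one, judged by a log-scale confidence interval, together with the modified strain winning under protection. Equal improvement shows only general relief.

Question 3. What should be checked before acting?

Answer. The evidence is narrow and laboratories disagree, so measure ROS in these strains and confirm any rescue with a different kind of protection. If it holds, keep the enzyme and try adding cytosolic superoxide dismutase. Unrelieved ROS is inconclusive, whereas normal ROS without a gain points toward flux, ATP or assimilation.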